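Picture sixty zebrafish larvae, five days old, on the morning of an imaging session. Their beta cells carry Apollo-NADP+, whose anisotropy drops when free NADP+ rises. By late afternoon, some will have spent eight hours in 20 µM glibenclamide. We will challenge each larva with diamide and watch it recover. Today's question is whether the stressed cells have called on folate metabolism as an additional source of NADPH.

Most people would put methotrexate in with the morning's glibenclamide and compare recovery speeds. They would probably see nothing. Lengthy exposure erases the effect, perhaps because it also inhibits NAD kinase, so the stress-induced NADP+ never accumulates.

Let the stress work alone for seven hours. Then add 50 µM methotrexate or vehicle for the eighth, staggering the larvae. Keep the whole stress period, since adaptation takes time. Run all-day methotrexate and unstressed groups for comparison, and use a final hour of 200 µM UK5099 to demonstrate slowing.

Now film five minutes at rest, five in 10 mM diamide and ten in clean medium. Ask where each trace finishes: anisotropy at minute twenty minus anisotropy at minute five. Then ask how soon it gets halfway through its own recovery, fitting without a forced return to baseline.

Expect late methotrexate to make stressed cells finish low, with little change in half-time. That shortfall is your evidence for folate. Whether the kinase explains its disappearance remains unproven, and calls for measuring NADP pools.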